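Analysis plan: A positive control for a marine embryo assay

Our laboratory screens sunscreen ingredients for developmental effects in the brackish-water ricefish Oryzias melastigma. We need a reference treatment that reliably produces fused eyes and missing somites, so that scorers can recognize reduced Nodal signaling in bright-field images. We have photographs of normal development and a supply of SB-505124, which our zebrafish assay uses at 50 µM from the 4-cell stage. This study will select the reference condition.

Starting stage will be varied together with concentration. In the related Japanese medaka, exposure before the blastula stage is reported to destroy embryos, while 7.5 µM given to blastulae yields absent somites, severe nervous system malformations and often cyclopia. A titration confined to cleavage could therefore miss every useful condition. Because this is unconfirmed in our species, we will cross 4-cell, early blastula and late blastula starts with solvent, 3.75, 7.5 and 15 µM. Scoring survival and malformation separately, we will select a stage that preserves embryos, then its lowest consistently effective dose.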